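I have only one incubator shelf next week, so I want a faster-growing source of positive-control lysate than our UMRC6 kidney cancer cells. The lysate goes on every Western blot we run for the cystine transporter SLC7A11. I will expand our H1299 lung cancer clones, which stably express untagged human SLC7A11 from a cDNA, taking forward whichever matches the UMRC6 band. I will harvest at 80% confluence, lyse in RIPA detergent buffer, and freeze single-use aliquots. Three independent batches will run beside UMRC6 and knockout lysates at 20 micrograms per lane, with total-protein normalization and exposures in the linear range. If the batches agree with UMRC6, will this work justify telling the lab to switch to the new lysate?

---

A positive control for this blot has to give a dependable band that really is SLC7A11, at the position where the lab expects it. Would protein made from a cDNA do that? It is human and untagged, so it carries the same epitopes and has the same mass as the native protein. SLC7A11 often runs near 35 to 40 kilodaltons, below its calculated 55, but that reflects its hydrophobic character and should hold in either cell line. Running UMRC6 and knockout lysates alongside checks both position and antibody specificity.

Could overexpression make the control so bright that it appears even on a poor blot? That would matter, because weak samples might then be read as true negatives. Here, though, the clone is chosen to match UMRC6, and the comparison uses equal loading, total-protein normalization and linear exposures. Saturation therefore cannot disguise a large excess as agreement.

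Will the match last beyond the day the clone is picked? Transgene expression can drift, and one blot could match by luck. Three independent batches at a fixed confluence test that reproducibility, and once the lysate is frozen, later changes in the culture cannot affect it. High SLC7A11 does make cells vulnerable to glucose starvation, but normally fed cultures harvested at 80% confluence should be well clear of that condition.

What about extraction and storage? A protein with twelve membrane-spanning segments can aggregate or dissolve incompletely. Yet the same is true of the protein from UMRC6, and any meaningful difference in RIPA would show up as a weaker band or a smear in the side-by-side lanes. Single-use aliquots remove repeated thawing as a source of change. The lysate only has to show that transfer and detection worked, so I do not need the lung cells to resemble kidney cells in other respects.

If the three batches agree with UMRC6, I am confident that this work justifies telling the lab to switch. Use the shelf for the H1299 cells as planned.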